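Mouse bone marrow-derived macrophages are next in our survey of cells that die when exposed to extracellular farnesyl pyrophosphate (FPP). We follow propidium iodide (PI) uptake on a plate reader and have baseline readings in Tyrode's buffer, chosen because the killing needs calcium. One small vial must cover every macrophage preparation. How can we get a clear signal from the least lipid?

PI fluorescence reports breached membranes. Breaching requires both extracellular calcium and FPP that reaches the cell, and available FPP is roughly the amount added minus the amount precipitated. Because FPP can precipitate in calcium-containing buffer, Tyrode's may waste much of the dose, even if the stock is calcium-free. It follows that the cells should meet the lipid first and calcium last.

Wash the macrophages twice in calcium-free PBS, cover them with 80 µL of 0.9% NaCl containing 2.5 µg/mL PI, and read a baseline. Mix in 20 µL of 5× FPP in saline. Wait 10 minutes, then mix in CaCl₂ to 2 mM. Read every 30 seconds for an hour and divide by baseline, including FPP-only and calcium-only controls.

In P815 cells, expect to need around 10 µg/mL this way, against 30–60 µg/mL in Tyrode's. Macrophages need their own titration, starting with 6, 9, 12, 18 and 30 µg/mL. The buffers differ in more than calcium, so this explanation is likely but unproven. Check it by trying both orders in saline.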